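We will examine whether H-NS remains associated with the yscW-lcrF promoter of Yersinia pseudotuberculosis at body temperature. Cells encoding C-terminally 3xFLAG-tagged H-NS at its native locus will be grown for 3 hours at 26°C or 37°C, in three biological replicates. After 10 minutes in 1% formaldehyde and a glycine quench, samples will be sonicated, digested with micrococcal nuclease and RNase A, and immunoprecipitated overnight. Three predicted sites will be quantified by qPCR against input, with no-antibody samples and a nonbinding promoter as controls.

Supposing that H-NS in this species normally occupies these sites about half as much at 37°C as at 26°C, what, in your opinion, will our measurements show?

Your signal requires H-NS to bind, become crosslinked and carry an amplifiable fragment onto the beads. At the first step, the tag could alter binding, since it adjoins the DNA-binding domain. However, H-NS generally tolerates small C-terminal tags, and native expression avoids overloading the sites. A modest defect would affect both conditions, whereas erasing your difference would require an altered temperature response.

Crosslinking is faster in warmer cultures, so fixing at the growth temperatures could narrow the gap. Capture would have to double to cancel it, which seems unlikely after ten minutes for an oligomer with many DNA contacts. Fixing both at the same temperature, with formaldehyde added immediately, limits this effect.

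Micrococcal nuclease favours the AT-rich DNA that H-NS occupies, and some crosslinked material may be lost with the debris. Taking input from the digested, cleared lysate accounts for most of these losses, provided digestion is moderate and comparable.

I expect enrichment at the occupied sites at both temperatures, with background-corrected percent input at 37°C roughly half that at 26°C. Absolute recovery will vary among sites, and both controls should stay low. That would indicate reduced but continuing H-NS association at body temperature.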